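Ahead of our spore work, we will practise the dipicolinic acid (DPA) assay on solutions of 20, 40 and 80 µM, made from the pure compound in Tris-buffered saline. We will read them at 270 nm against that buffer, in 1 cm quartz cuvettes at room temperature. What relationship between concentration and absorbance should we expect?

Review: One wavelength and a plain blank can be a risky pairing, because any additional absorber in the sample gets counted as analyte. That is how extracts of mutant spores with negligible DPA can give high A270, even unboiled, and be mistaken for normal.

Such an error requires something besides DPA that is in the sample but missing from the blank. Your solutions contain only the pure compound and the blank's own buffer, so there is no such material.

Expect a straight line through the origin, with absorbance doubling at each step, as the Beer–Lambert law predicts. Zero on the buffer, read the three solutions and fit the slope as proposed.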